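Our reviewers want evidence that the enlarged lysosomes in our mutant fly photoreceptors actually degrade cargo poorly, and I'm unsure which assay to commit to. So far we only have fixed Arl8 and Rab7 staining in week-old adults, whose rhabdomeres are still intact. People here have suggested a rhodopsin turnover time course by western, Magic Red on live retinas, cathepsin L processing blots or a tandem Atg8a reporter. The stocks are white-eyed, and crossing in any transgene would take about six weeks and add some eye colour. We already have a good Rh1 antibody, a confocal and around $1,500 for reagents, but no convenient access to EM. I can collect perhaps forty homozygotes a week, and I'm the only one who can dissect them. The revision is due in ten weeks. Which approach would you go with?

I'd commit to the Rh1 turnover western. It follows a real photoreceptor cargo, uses an antibody you trust and needs only heads, which spares you the dissecting.

Spend two weeks piloting it on controls. Keep flies in the dark until about a week old, then trigger Rh1 internalisation with bright blue or white light, sampling at roughly 0, 6, 24 and 48 hours. You want an exposure that removes about half the Rh1 while leaving rhabdomeres intact by phalloidin. Check that mutants tolerate it and still show enlarged lysosomes under this regime. Some lysosomal defects need light to develop, so if yours disappears, age the flies in their usual lighting and keep them dark only overnight before the pulse.

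Then run three timepoints with three or four heads each, in four independent cohorts, which takes about 50 mutants. Freeze samples as you go and load around half a head per lane, within your antibody's linear range. Don't boil them, because Rh1 aggregates. Normalise to total protein and then to each genotype's starting level, and compare the rates of loss.

Slower loss could also mean poor uptake or delivery, so stain six to eight retinas per genotype for Rh1, Rab7 and Arl8, both after the light pulse and after a day's recovery in darkness. Rh1 that reaches Arl8 compartments and persists there while controls clear it is the evidence your reviewers want. Overlap with Arl8 can be sparse, though, and retention in Rab7-only compartments would point more towards poor delivery. This is also your fallback if new synthesis masks turnover on the blot.

For support, I'd add a cathepsin L blot on the same lysates, using an antibody validated against fly Cp1. Less mature enzyme relative to its precursor would suggest a lysosomal defect. Magic Red is the better addition if the reviewers specifically asked for protease activity, but it needs live dissections and penetrates unevenly. Either should fit your budget. Skip tandem Atg8a, since it reports autophagy, takes six of your ten weeks and adds pigment that changes the light dose.

Start collecting homozygotes now and aim to finish by week seven, leaving time for one repeat and the writing.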